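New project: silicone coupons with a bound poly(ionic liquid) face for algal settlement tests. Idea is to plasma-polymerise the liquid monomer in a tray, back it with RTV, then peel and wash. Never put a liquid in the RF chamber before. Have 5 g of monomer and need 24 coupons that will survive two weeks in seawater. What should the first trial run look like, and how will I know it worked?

Make the first run a small exposure and depth series using about 0.5 g of monomer. Ionic liquids barely evaporate, so the main vacuum risk is spitting from water or solvent.

1. Get the chamber owner's approval and vacuum dry the monomer overnight at room temperature. Check that your RTV cures against a drop. Platinum grades can be inhibited, but tin grades can leach and bias algal tests.

2. Put eight plasma-cleaned 2 cm square trays inside a catch dish. Spread about 10 mg (roughly 20 μm deep) in each of four, and 40 mg in the others. A shallow layer may let a fragile skin's wrinkles rest on the floor and carry the RTV, though your monomer may not need this. Even at 40 mg, 24 coupons need only about 1 g.

3. Pump down slowly until bubbling stops. As a starting point, try argon at 0.2 to 0.4 mbar and 20 W, treating pairs (one of each depth) for 2, 10 and 20 minutes and leaving one pair untreated.

4. Look for a continuous skin that is matte or wrinkles when nudged. Go longer if both depths stay liquid, and reduce power if it browns.

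5. Pour on degassed RTV, cure fully, peel, and wash until the water's conductivity stops rising.

Success means a face whose contact angle and ATR-FTIR spectrum still differ from the untreated controls after washing, gentle rubbing and two weeks in seawater. Test the soak water on your algae too, since leached monomer can mimic antifouling.

If the layer dissolves or lifts, try UV curing with a crosslinker and photoinitiator on silicone primed with a methacrylate silane.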